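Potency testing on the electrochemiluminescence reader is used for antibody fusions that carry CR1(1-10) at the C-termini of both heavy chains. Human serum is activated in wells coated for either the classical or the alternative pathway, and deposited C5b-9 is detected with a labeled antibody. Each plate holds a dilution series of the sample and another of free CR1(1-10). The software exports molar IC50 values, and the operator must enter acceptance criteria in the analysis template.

1. Give each pathway its own target for monomer IC50 divided by fusion IC50: roughly 6-12 for alternative and two for classical. Counting domains overlooks the alternative-pathway gain, which probably reflects bivalent attachment to clustered C3b and should persist whatever the detector.
2. Enter starting windows of about 4-15 and 1-3, respectively. These are estimates, so refine them with verified lots on this reader.
3. Investigate clipping whenever the alternative ratio is only 1-3, because a molecule missing one CR1 unit can still pass the classical test.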